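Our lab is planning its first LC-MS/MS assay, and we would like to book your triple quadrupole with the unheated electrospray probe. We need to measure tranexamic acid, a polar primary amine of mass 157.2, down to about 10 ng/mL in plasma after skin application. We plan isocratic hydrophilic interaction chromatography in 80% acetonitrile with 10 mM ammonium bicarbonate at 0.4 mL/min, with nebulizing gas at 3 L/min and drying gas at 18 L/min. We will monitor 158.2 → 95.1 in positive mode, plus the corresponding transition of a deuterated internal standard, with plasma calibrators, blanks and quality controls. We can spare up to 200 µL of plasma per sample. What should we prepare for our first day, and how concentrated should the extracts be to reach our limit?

The reported peak area requires tranexamic acid to survive extraction, elute, ionise, reach the first quadrupole at m/z 158.2 and fragment to 95.1. The required extract concentration depends on the losses along that route.

Sample quantity looks adequate. At the limit, 200 µL contains 2 ng. Precipitation with four volumes of acetonitrile gives 2 ng/mL in a solvent matching the mobile phase, so a 5 µL injection delivers about 10 pg, plausible for a triple quadrupole. Retention should suit this polar zwitterion. Recovery and plasma suppression may cost signal, but the internal standard and plasma calibrators already track them.

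The unsupported step is arrival at 158.2. As a matter of known electrospray behaviour, small protonated primary amines can hold on to acetonitrile, and an unheated probe receiving 80% acetonitrile at 0.4 mL/min favours that survival. Much of the analyte could arrive at 199.2 and be rejected before fragmentation. The generous drying gas may strip the cluster, but cannot be assumed to. Bicarbonate could also form a carbamate, appearing at 202.2, although this seems less likely to persist in positive mode. The deuterated standard would suffer equally, leaving correct ratios at high concentrations and poor sensitivity that could be mistaken for a need to concentrate the plasma.

This is a substantial risk of unknown size. Concentrating extracts would leave the fraction at the wrong mass unchanged while adding salts and phospholipids, and tuning by slow infusion in aqueous methanol could miss it entirely.

The first day should therefore begin with a precursor scan, roughly m/z 100 to 300, of neat standard introduced into the actual mobile phase at full flow and the planned gas settings. If 199.2 dominates, the inlet temperature and declustering voltage should be adjusted to recover 158.2, with the adduct used as precursor for both compounds if it persists.

The items to bring are both standards, the column, fresh mobile phase, and blank and spiked plasma precipitated as above. Extracts should start unconcentrated, at 2 ng/mL for the lowest calibrator, with any enrichment set by its measured signal once the precursor is settled.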